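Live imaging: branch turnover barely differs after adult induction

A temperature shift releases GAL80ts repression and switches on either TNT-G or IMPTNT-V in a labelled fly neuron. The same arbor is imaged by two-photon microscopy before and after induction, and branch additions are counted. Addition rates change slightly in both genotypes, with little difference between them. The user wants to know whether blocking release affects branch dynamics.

Possible cause: Warming may explain the shared change, but IMPTNT-V may also retain activity and affect branching, concealing a subtle response. Evidence comes from one cell type, so test yours.

Action: Put matched flies lacking either toxin transgene through identical warming and imaging. Calculate each animal's before-to-after change. Compare TNT-G with these reporter-only flies, IMPTNT-V with them, and TNT-G with IMPTNT-V, giving confidence intervals. Trust IMPTNT-V as neutral only if its interval against reporter-only flies excludes meaningful shifts. Equal departures by both lines could reflect residual activity or nonspecific expression effects.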